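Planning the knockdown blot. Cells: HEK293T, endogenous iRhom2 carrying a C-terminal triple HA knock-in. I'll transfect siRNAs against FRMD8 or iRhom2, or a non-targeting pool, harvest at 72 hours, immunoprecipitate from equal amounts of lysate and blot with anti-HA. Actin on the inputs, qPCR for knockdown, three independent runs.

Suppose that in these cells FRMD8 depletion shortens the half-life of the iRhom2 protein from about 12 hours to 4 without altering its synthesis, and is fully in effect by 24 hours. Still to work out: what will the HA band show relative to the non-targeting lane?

Picture the iRhom2 pool in a cell that has just taken up FRMD8 siRNA. New molecules keep arriving at the usual rate, but as FRMD8 runs down over the first day, each one survives for less time. By 24 hours, removal is three times faster, and the pool is heading towards 4/12 of its original size. The remaining 48 hours span twelve of the new half-lives, so essentially none of the initial excess is left when you harvest.

The cell is also dividing, which raises the question of whether it is still depleted at 72 hours. FRMD8 would have to recover substantially, and for many hours, to refill the iRhom2 pool. An effective siRNA usually lasts this long in HEK293T cells, and your qPCR will check it. Division also dilutes iRhom2 in both conditions. If your half-lives describe degradation alone, a roughly 24-hour doubling time would shift the ratio from 0.33 to about 0.43, which is still a clear drop.

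Each molecule also carries the tag throughout its life, and this could conceivably impair folding. To change the prediction, it would have to cause such rapid disposal that FRMD8 no longer mattered. That is unlikely for a small epitope tag at endogenous expression, and your supposed half-lives already describe FRMD8-dependent stability in these tagged cells. The blot measures abundance, so it does not depend on demonstrating activity.

You should see a clearly weaker HA band after FRMD8 knockdown, at roughly a third of the non-targeting lane or slightly more, provided that capture and exposure are in the linear range. The iRhom2 siRNA should make the same band faint or absent, confirming its identity. Input actin should be even, and iRhom2 mRNA should fall only with the iRhom2 siRNA.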